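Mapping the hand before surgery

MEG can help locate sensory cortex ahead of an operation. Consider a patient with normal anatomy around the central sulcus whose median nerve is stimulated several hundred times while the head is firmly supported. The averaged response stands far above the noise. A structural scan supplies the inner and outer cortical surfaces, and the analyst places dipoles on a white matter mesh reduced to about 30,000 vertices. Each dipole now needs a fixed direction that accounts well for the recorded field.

The customary refinement is to recover full-resolution normals or average them locally, but this shifts directions by around 10°, less than the roughly 15° MEG can distinguish. Expect no gain in model evidence. Instead, retain matching vertices on both surfaces and aim each dipole from its white position w toward its pial partner p, along (p − w)/‖p − w‖. These link vectors lie about 25° from the normals, enough to improve fit. Because validation is sparse, recompute the lead fields and confirm that free energy rises by more than 3.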